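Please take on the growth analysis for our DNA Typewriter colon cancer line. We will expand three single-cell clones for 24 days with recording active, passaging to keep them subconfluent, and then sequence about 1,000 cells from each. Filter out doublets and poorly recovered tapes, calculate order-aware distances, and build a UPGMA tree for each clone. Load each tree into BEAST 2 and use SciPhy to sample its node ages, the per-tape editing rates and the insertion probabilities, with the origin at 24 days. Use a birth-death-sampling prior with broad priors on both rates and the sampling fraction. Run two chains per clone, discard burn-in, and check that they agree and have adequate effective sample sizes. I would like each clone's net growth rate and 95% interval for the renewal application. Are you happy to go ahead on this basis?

The growth rate will come from the branching times, so I need to know what could move those times other than cell division.

Passaging keeps the cells growing, but it also discards lineages. With about 1,000 cells sampled from a single founder, most branching in the tree should date from early expansion, probably before the first split. Later random thinning then acts much like a lower sampling fraction, so I am not very worried unless the splits were severe. Birth, death and sampling fraction cannot all be separated under broad priors, but net growth is much better constrained, and that is all I am reporting. Editing uses up the tapes as it records, yet SciPhy models that filling, so it should mainly cost precision. Recording may also burden the cells, which simply makes this the growth rate with recording active.

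The UPGMA tree is more troubling. It gives BEAST somewhere to start, but if I sample only node ages and editing parameters, it also dictates every relationship. Distance clustering will probably misplace some cells, because common insertions arise independently and many cells differ by few edits. SciPhy would then have to explain truly shared edits as repeated events, distorting editing rates and node ages, and with them growth. I am unsure how large the bias would be, but the interval would also omit all uncertainty about topology. Two chains confined to the same wrong tree could agree beautifully and have excellent effective sample sizes.

I am happy to go ahead provided UPGMA supplies only the starting tree and topology operators are switched on, so that relationships are sampled along with everything else. If 1,000 tips will not mix in time for the renewal, I will use a random subset of a few hundred cells per clone, with the sampling prior allowing for that, and report the wider intervals.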